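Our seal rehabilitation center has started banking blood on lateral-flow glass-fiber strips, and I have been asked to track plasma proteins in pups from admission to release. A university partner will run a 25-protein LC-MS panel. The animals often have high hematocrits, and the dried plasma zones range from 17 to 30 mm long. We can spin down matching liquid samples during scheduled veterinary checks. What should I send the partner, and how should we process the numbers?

Send one long piece from the same position on every strip, leaving out the plasma nearest the red cells. That first 5 mm is tempting when zones are short, but it can return almost double the protein per area. Sampling it at admission and cutting farther out at release could create an apparent decline.

1. Establish the pattern in seals. The usual distances come from scant human evidence on one design, and nobody has established the mechanism. Collect triplicates from at least two pups, covering your hematocrit range. Have successive 5 mm segments analyzed, counting from the red front, and find where recovery per area settles before any normalization.

2. Fix the window. The default is the full width from 5 to 20 mm, extracted whole. Expect a gentle fall of about a quarter along it, which makes little punches unreliable. Your 17 mm zones cannot supply that piece, so either recollect or map and calibrate a shorter window for all samples. Never slide toward the red cells to make up length.

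3. Work out the volume. Multiply the area by a microliters-per-square-centimeter factor determined with your spun plasma. The value of about 7.8 for one device is only a guide.

4. Even out the strips. For each one, plot the proteins' fractional departures from their replicate averages. If the panel rises or sinks together, multiply its responses by (average total protein across strips / its own total protein). Store both versions. A pup's total protein may really change during care, and scaling across visits would erase that.

5. Qualify proteins individually. Look for replicate coefficients of variation under 20%, and compare strip with liquid values in several pups, since an impressive R² can mask biased targets. Be wary of high readings for hemoglobin and other red-cell proteins, and confirm recovery of hydrophilic and nucleic-acid-binding ones.

This should make visits comparable, although absolute accuracy remains unproven. Redo the first step if you switch membranes or apply a different amount of blood.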